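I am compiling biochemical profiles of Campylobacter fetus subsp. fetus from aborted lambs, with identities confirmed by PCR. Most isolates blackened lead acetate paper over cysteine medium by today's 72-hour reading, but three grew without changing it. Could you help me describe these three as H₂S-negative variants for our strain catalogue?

List them as pending, and reread at five days, keeping them sealed and microaerobic at 37 °C beside an uninoculated control. White paper at 72 hours can simply mean slow production. In the related subsp. venerealis, about a fifth of biovar intermedius isolates look negative then and get mistaken for biovar venerealis. Most turn by day five, and L-cysteine transporter PCR checks the remainder.

That timing and PCR interpretation may not transfer to your subspecies. Record both readings, describe lasting negatives as "H₂S not detected at five days", and consider sequencing their transporter.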